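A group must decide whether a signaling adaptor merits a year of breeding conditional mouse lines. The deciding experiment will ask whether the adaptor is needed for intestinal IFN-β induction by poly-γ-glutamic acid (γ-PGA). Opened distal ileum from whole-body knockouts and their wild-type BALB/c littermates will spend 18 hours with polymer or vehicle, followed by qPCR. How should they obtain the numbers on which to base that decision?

Each Cq comes from whatever material reaches the lysis tube. During culture, ileal explants can release villi into the medium. After 18 hours with γ-PGA, wild-type IFN-β mRNA increases in those villi, while the residual wall and Peyer's patches show no clear change.

A requirement for the adaptor would appear as induction that is present in wild type and lost in the knockout. If only lifted tissue is extracted, the wild type already looks flat. The genotypes can then appear identical even if the adaptor is essential. The comparison therefore has to include the released villi.

1. Cut 1-cm segments and classify them as patch-bearing or patch-free. Villi from both respond, but the former respond more, so an imbalance could imitate a genotype effect. Pair polymer and vehicle segments of one class within each animal, and use the same classes in both genotypes.
2. At harvest, save all the medium. A reasonable recovery to attempt is a gentle cold PBS rinse of segment and well, pooled with the medium and spun for 5 minutes at 500 × g and 4 °C. Use a microscope to establish that this brings down the villi.
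3. Put the pellet into lysis buffer immediately. Homogenize the segment as a second sample.
4. Compare pellet RNA amount and integrity across treatments and genotypes, watching for unequal shedding or survival.
5. Compute ΔCq = Cq(IFN-β) − Cq(reference). For each animal, fraction and class, induction is 2^−(polymer ΔCq − vehicle ΔCq).
6. Confirm induction in wild-type villi, then compare genotypes within the same fraction and class, with the mouse as the replicate.

The group should commit to breeding if knockout villi of comparable RNA quality consistently lose the induction seen in wild-type villi. They should not drop the adaptor over flat results from lifted segments.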